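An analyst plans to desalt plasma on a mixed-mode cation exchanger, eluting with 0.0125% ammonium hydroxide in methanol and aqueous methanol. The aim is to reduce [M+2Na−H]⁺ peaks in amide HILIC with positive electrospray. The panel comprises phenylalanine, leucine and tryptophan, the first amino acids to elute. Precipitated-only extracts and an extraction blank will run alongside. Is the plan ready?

Elution might seem likely to release the trapped sodium, but that is a hazard of concentrated ammonium, and this eluent is very dilute.

Removing a sample constituent can also change the detector's response. Thimerosal, for example, lowers the signal in a competitive vaccine assay, possibly by damaging its proteins. In plasma, desalting can actually enlarge the adducts of polar amino acids that follow sodium, probably because they escape heavy suppression.

That reversal needs the gain in ionisation to outweigh the reduced adduct formation. This panel contains only the earliest, least polar amino acids, for which the balance goes the other way and adduct areas fall. The analyst should proceed as written, expect smaller adducts, and measure the reduction against the precipitated-only extracts.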